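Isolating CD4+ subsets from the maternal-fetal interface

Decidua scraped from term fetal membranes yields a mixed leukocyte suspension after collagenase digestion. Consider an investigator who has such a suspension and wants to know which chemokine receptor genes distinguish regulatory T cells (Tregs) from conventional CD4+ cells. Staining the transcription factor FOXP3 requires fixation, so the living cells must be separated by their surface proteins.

Sort decidual Tregs as CD25-high CD26-low, irrespective of CD127. The CD25-high CD127-low definition remains appropriate for blood, but overlooks decidual Tregs that bear CD127.

Define conventional cells broadly as CD25-low/intermediate, with a gap between the gates. Retain PD-1-high cells, since those lacking FOXP3 are probably ordinary effectors. Excluding them favours resting cells, making receptors shared by activated cells look Treg-specific.

The evidence is limited and differs among laboratories. Verify on fixed aliquots from several donors that the gate both enriches FOXP3/Helios double-positive cells and recovers more of them than CD127 gating does.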